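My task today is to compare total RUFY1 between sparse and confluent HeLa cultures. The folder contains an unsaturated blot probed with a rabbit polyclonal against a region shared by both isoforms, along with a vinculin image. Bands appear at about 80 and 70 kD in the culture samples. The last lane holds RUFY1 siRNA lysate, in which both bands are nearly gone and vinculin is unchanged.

Can I add these bands? That goes wrong when one is an unrelated protein, as with Santa Cruz sc-398740 in HeLa, where the 70 kD band outlasts knockdown and only the long isoform can be quantified. Here I have a different antibody, and both bands disappear with the siRNA, so both count as RUFY1.

I will sum the two background-corrected signals, divide by vinculin, and express each lane relative to the mean of the sparse cultures. I can report that as total RUFY1.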